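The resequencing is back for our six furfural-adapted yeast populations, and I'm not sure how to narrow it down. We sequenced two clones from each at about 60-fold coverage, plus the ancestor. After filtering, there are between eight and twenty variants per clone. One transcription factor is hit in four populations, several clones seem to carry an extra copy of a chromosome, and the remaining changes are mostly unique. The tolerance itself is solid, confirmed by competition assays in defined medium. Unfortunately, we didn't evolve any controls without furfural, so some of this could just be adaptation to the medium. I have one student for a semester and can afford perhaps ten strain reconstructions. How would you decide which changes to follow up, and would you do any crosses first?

I'd start with the transcription factor and the extra chromosome, and run crosses alongside the reconstructions without waiting for them. Hits in four independent populations are strong evidence of selection, provided the alleles arose separately. If all four carry the same change, check the ancestor's reads for a pre-existing variant. Count by population throughout, since sister clones aren't independent.

First, compete the clones against the ancestor in the evolution medium with and without furfural. This largely makes up for your missing controls, because an advantage that is similar in both suggests general adaptation. Test every reconstruction the same way, with at least four replicates and a marker swap.

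I'd spend about six strains initially. Put two different transcription factor alleles into the ancestor, revert the mutation in the two corresponding evolved clones, and delete the gene in the ancestor. That tests sufficiency, necessity and whether the alleles act by loss of function. If they are mostly stops or frameshifts, the deletion can replace one allele swap. Use the sixth to add a copy of the best candidate gene on the duplicated chromosome, if the same chromosome recurs across populations and a candidate stands out. Keep four in reserve, and test two independent transformants of each to catch stray mutations.

For the aneuploidy, confirm it from read depth, then passage without furfural and screen by qPCR for derivatives that have lost the extra copy. Comparing them with siblings that kept it costs no reconstructions. Recheck copy number before assays, as it can be unstable.

Crosses are most useful for the two populations without the transcription factor hit. If the strains mate and sporulate well, backcross the best clone from each, phenotype 50 to 100 segregants, and genotype the known variants in the best and worst. Spend the reserve on variants that track with tolerance. If crossing is awkward, favor coding changes shared by both clones of a population, especially in that factor's pathway or in aldehyde reduction and NADPH supply.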